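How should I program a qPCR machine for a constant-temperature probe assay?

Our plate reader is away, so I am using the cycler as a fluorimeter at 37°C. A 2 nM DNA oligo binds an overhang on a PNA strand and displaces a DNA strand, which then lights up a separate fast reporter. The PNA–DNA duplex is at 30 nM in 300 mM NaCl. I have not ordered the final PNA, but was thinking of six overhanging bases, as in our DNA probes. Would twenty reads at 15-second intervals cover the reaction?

Five minutes would probably show only the beginning. Your DNA probes typically reach their top speed, around 10⁶ M⁻¹s⁻¹, with six toehold bases. Displacing DNA from PNA is at least about tenfold slower, probably because strong PNA–DNA pairs must be broken along the way. That holds in a cycler just as it does in a plate reader.

1. Order a ten-base overhang. The rate keeps rising up to that length, and each base omitted can cost up to about twofold. Avoid purine-rich or self-complementary PNA, which may aggregate or fold.
2. If the PNA becomes too long, trim a few pairs from the duplex, provided it stays stable at 37°C. This should cost little speed.
3. Make the displaced strand from ordinary D-DNA. Natural inputs displace L-DNA more slowly, so reserve it for when you need nuclease resistance.
4. Calculate the time to 90% signal as t90 ≈ 2.3/(kR), with R being your excess PNA–DNA duplex. At 30 nM, an optimistic 10⁵ M⁻¹s⁻¹ gives 13 minutes. A planning value of 3 × 10⁴ gives 43 minutes.
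5. Program a 37°C hold with a read every 30 seconds for two hours. Remove any default denaturation step, and include a no-input well. More duplex would shorten the wait but raise background.
6. Fit a pure-input trace to F(t) = F₀ + A[1 − exp(−k_obs·t)] and calculate k = k_obs/R. Repeat at 60 nM, where k_obs should double.
7. Establish the endpoint separately, for example by giving the downstream reporter 2 nM of the free displaced strand. A slow curve can look finished well before it is.

These planning rates come from one family of unstructured sequences, and GC content or attached labels may shift them. Set your routine program from your own fitted rate.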